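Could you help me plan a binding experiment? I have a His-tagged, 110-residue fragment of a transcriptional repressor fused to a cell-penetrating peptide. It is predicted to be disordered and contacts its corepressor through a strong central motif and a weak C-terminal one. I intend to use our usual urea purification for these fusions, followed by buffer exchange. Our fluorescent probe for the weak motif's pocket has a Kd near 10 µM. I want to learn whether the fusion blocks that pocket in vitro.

The most important change is to drop the urea. Your fragment may need local structure to engage both motifs together, and buffer exchange may leave that structure unrecovered while the central motif still binds. Any refolding by cellular chaperones cannot help in a tube.

Lyse cold with lysozyme and purify on nickel without denaturants or heat. Do likewise for an inactive-anchor mutant and a C-terminal motif deletion. Measure their overall affinities without wash steps.

Next, test the pocket by competition polarization. Recheck the probe's Kd for each corepressor batch, then titrate fusion (total C) into 1 µM probe (L) and 4 µM corepressor (P). Convert the signal to bound probe, B, and fit the competition constant Kc using these relations:

R = Kd × B/(L − B)

X = P − B − R

Kc = R × (C − X)/X

Here R is free corepressor and X is bound fusion. With good cooperation, Kc approaches the overall dissociation constant and the deletion weakens binding.

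How often denaturation harms such fragments is unknown. If you need urea later, confirm intact mass and check Kc against a small native batch.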